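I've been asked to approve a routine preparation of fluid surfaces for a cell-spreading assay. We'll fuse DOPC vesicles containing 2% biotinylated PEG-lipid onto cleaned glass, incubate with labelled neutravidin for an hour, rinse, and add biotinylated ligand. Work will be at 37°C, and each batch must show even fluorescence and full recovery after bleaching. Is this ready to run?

I notice that we're calling a coated surface fluid on the strength of how its uncoated lipid behaves. Additions can move a transition, and that matters if the working temperature is close by. On DMPC/DPPC a few degrees above melting, neutravidin seems to induce tiny gel domains that pass both of our checks. Finding them takes atomic force microscopy before and after coupling, plus a diffusion comparison with a fully fluid bilayer.

How close are we, then? DOPC melts at around −17°C, more than fifty degrees below our assay, and there's no high-melting lipid blended in as a second main component. A shift of several degrees would leave us nowhere near gel.

I'll approve the plan as written. Even fluorescence and full recovery will tell me that each bilayer is continuous and its anchors mobile, and with DOPC I can go on treating the coated surface as fluid.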